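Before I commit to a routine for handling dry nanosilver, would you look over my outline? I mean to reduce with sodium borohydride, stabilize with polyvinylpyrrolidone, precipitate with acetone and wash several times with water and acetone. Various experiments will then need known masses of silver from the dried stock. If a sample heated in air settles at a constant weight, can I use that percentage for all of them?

Use it only as the most silver the stock could contain. This route leaves sodium borate in silver powder even after repeated washes, and the salt remains when the polymer burns. Every dose calculated from the residue would be low.

I suggest this routine for each batch.

First, examine an X-ray diffraction pattern that starts at a low angle, such as 4° 2θ with Cu Kα radiation. Silver begins near 38°. Check earlier peaks against tincalconite and borax, two hydrated sodium borates.

Second, if they turn up, try washing by centrifugation with only water. That may not remove everything, so rescan, and keep an eye on recovery and aggregation.

Third, and most important, dissolve a weighed sample of the finished stock in nitric acid and determine silver by atomic absorption. Do this after a clean scan too, because diffraction cannot account for polymer or noncrystalline salt.

Write the measured milligrams of silver per milligram of powder on the jar, and divide each target silver mass by that number.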